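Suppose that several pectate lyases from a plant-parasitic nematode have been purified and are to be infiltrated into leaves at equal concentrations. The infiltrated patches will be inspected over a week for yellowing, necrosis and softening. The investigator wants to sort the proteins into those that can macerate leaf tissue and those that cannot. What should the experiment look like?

The same nematode enzyme can macerate *Nicotiana benthamiana* within five hours in pH 3.8 buffer and cause mere yellowing after a week in phosphate-buffered saline (PBS). Hence a weak symptom has two possible sources: a weak enzyme or an unsuitable buffer. Using PBS throughout cannot separate them, so each enzyme needs favourable conditions. Locate its pH optimum on polygalacturonic acid, then dialyze it into phosphate-free buffer near that value. Since the buffers now differ, each needs its own enzyme-free patch. Infiltrate these pairs at 0.3 to 0.5 mg/mL enzyme before classifying anything as inactive.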